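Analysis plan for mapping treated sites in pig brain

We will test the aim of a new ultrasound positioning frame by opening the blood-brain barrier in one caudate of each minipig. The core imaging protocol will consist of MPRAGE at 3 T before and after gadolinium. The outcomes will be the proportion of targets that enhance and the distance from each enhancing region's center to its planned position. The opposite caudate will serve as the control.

We will add post-contrast T1-SPACE (3D variable-flip-angle turbo spin echo) with TR 700 ms, TE 6.4 ms and 0.5 mm isotropic voxels. In macaque striatum, it can reveal openings that are hard to see on MPRAGE. We treat missed openings as a risk in pigs, where they would lower the frame's apparent success rate. Because evidence is limited and laboratories' results differ, a local comparison will precede the main analysis.

Four sessions will include both sequences in alternating order, with matched resolution, similar duration and a fixed post-injection schedule. Blinded readers will outline enhancement on registered images, searching the beam path and its mirror and checking three planes for veins. We will compare those outlines, control-side false foci and contrast-to-noise, defined as target minus mirror signal divided by the noise standard deviation. Any ranking that follows scan order will be retested at equal delays.

Both outcomes will be calculated from SPACE if it wins in both orders. Otherwise we will use MPRAGE, with baseline subtraction and vessel masking where required.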